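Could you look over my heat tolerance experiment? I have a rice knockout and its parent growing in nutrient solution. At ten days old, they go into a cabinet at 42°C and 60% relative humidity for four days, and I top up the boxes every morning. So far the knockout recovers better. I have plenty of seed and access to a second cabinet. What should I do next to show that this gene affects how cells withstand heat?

Use that second cabinet to run both genotypes in nearly saturated air, alongside your present conditions. Your knockout may simply dry out more slowly. Over days at 42°C, leaves can lose water faster than submerged roots supply it, so topping up cannot rule out lethal dehydration. Expect more survivors in humid air, even though it limits evaporative cooling.

Pilot three and four days to find an exposure that leaves both living and dead plants. Then run three independent experiments with about 50 seedlings per genotype at each humidity, scoring after ten days of recovery.

If the knockout's lead shrinks in humid air, water retention probably explains part of it. Any remaining lead suggests further protection, so check heat shock protein induction within the first half hour.

Support this by measuring stomatal conductance and density, following leaf relative water content for at least 36 hours, and logging leaf and solution temperatures. The evidence for this humidity effect comes from a single japonica background, so your paired cabinets must establish its size in yours.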